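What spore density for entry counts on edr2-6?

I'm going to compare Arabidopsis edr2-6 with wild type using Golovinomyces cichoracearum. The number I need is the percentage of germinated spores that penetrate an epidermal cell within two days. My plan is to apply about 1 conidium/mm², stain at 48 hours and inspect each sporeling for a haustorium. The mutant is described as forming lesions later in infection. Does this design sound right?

Yes, it fits your question.

Light inoculation and early scoring cause trouble with edr2-6 when they are used to decide whether the plant is resistant overall. Sparse colonies look much the same on mutant and wild type through day five, even though the mutant carries around a fifth as many conidiophores per leaf area a week after heavy inoculation. For that verdict, you would use about 100 conidia/mm² and count by area on day seven.

You, however, are measuring penetration within two days. Resistance that acts afterward cannot change how many spores had entered by then. You also need to see each sporeling separately to assign a haustorium to it, and crowding the leaf would make that harder.

Inoculate the two genotypes together, check the density on agar-coated coverslips, and stain at 48 hours. For each leaf, divide the number of sporelings that penetrated by the number of germinated spores examined, and report the percentage as penetration frequency. Go ahead at the low density you planned.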